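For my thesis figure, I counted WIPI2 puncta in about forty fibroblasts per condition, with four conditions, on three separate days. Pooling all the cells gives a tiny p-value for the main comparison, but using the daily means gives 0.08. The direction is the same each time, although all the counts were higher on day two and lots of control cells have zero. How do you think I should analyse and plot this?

I would treat the three days as your replicates and analyse the daily means with day as a blocking factor. Pooling gives a misleadingly small p-value because cells from one dish are not independent. If your 0.08 came from an unpaired test, however, the high counts on day two may be obscuring a consistent effect.

1. Calculate the mean for each condition on each day, keeping all the zeros. This gives twelve values.
2. If day two raised the counts roughly proportionally, take logs of those means. Individual zeros cause no trouble because you average first. If it added a similar amount to every condition, keep the original scale.
3. Fit a two-way ANOVA with condition and day, without an interaction. In Prism, repeated-measures one-way ANOVA matched by day, assuming sphericity, is equivalent.
4. Test your planned comparison, using Dunnett's correction if you compare all three treatments with control. Report the fold change or difference, its 95% confidence interval and the exact p-value.

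For the figure, make a SuperPlot. Show individual cells as small, faint dots coloured by day, overlay the daily means as large symbols, and connect each day's means across conditions. Readers can then see the zeros, the day effect and the consistent direction. The legend should say that statistics used three independent experiments, with about forty cells per condition in each.

If you want to model individual cells, use a negative binomial mixed model with day as a block and a random effect for each day and condition combination. It usually accommodates the zeros, but will not make up for having only three experiments.

Settle on the analysis before seeing its result. If p remains near 0.08, report a consistent direction with an uncertain effect size. If the claim is central to your thesis, fix a number of further repeats in advance, perhaps three, and state that you added them.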